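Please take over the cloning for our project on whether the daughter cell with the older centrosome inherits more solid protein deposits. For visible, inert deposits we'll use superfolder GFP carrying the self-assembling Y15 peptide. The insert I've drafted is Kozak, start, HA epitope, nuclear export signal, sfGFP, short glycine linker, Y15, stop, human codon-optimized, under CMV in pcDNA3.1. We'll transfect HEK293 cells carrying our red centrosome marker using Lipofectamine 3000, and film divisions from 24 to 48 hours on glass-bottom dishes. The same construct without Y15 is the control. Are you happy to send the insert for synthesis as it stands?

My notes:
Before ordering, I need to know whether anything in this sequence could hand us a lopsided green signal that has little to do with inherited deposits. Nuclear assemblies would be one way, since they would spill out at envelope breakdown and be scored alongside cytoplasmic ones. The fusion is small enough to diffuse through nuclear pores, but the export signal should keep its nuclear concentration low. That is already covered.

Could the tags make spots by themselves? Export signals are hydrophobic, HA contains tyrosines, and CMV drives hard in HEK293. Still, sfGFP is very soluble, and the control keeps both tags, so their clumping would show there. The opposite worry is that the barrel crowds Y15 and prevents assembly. The linker should relieve crowding on that side, but on the other side Y15 runs straight into the stop. Is an exposed tag necessarily a working one? No argument from structure settles that, and the answer has come only from experiment. With Y15 as its final residues, sfGFP tends to cluster poorly, while putting the tag first or adding HA behind it gives good assembly. Why is unclear, and the evidence is thin, so I wouldn't assume any other tail would do.

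Weak assembly could leave us too few deposits to score, and rearranging the insert costs nothing before synthesis. I will therefore change it to Kozak, start, Y15, short glycine linker, sfGFP, export signal, HA, stop, with the control identical except for Y15. In the first imaging session I will compare the two at similar brightness to confirm that visible cytoplasmic deposits form and depend on the tag.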